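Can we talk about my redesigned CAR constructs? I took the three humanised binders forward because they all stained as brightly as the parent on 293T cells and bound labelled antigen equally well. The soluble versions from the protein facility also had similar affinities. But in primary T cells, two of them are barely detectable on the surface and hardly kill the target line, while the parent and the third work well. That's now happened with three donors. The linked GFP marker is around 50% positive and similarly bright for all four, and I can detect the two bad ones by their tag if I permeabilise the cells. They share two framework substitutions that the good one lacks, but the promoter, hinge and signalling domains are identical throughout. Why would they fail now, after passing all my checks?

My best bet is that the two shared framework substitutions destabilise the binder, so those CARs misfold and are retained in the ER. Equal GFP and intracellular tag staining suggest that delivery and translation are fine. Your checks could miss this because production lines such as 293T can make a defective receptor look normal. They make so much protein that plenty can reach the surface, and may also fold marginal proteins better, whereas T cells with a few integrated copies are less forgiving. Affinity measurements only describe the molecules that folded and survived purification.

The other serious possibility is that the substitutions promote clustering, causing tonic signalling and internalisation. You can distinguish these using all four constructs in T cells:

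- Start by staining for CD25, CD69 and PD-1 without targets, once the initial activation has subsided, around day 10. Higher levels in GFP-positive cells carrying the bad CARs would favour tonic signalling.
- Add 50 to 100 nM dasatinib for 24 to 48 hours. Substantial surface recovery relative to the parent suggests signalling-driven loss.
- If the ectodomain has N-glycans, digest lysates with Endo H and blot for the tag. Predominantly sensitive CAR supports ER retention. Otherwise, look for colocalisation with calnexin.
- Ask the facility for yields, size-exclusion traces and melting temperatures. Low yield or melting several degrees earlier would support instability.

The fix is probably the same either way, so start cloning now. Revert the two positions, singly and together, to the residues in the good binder. A structural model can help you prioritise changes in the core or, for an scFv, at the VH/VL interface. Test directly in primary T cells, comparing surface staining at matched GFP, then confirm killing in two or three donors.

If reversion fails, graft the CDRs onto the successful framework or another human germline. Unless you need several candidates, taking the third binder forward is also perfectly sensible.

For future screens, don't pass a binder on 293T staining alone. Transduce Jurkat or, preferably, primary T cells to below about 30% GFP positivity, so that most positive cells carry one copy and overexpression cannot hide poor folding. Include one of the failed binders to check that the screen catches it.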